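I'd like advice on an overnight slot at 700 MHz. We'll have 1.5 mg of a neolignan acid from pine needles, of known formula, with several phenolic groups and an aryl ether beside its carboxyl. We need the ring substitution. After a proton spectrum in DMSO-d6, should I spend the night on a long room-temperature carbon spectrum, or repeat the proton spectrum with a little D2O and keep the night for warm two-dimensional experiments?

The choice turns on whether your second measurement could reveal something that the first had missed. Two observations made under the same conditions can share a blind spot, and their agreement then gives false confidence. A molecular motion that washes out one nucleus's signal can also wash out that of the nucleus bonded to it.

Such motion may be why salvianolic-type acids sometimes lack both proton and carbon signals for aromatic and oxymethine sites in DMSO-d6. Your compound belongs to another family, so the shared ether and carboxyl arrangement is only grounds for suspicion. But if it behaves similarly, a whole night of carbon acquisition could leave a C–H group unseen, and you might put a substituent in its place.

Take the second route, and consider the initial C–H count a minimum until it fits the formula. Add a few microlitres of D2O to the tube, reacquire, and look for peaks that weren't there before. If the C–H and exchangeable protons balance and the carbons are all found, ordinary HSQC and HMBC will do. If anything remains missing, run both warm, trying 328 K first, and take the carbon shifts from their cross-peaks before you settle the substitution.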